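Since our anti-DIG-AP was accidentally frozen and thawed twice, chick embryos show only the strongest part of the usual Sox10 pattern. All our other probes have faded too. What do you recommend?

Replace the antibody. Freezing and thawing can damage alkaline phosphatase conjugates, and losing the weaker domains with every probe fits reduced activity. Keep the new vial at 4 °C, away from the back of the fridge where things can freeze, and use your previous dilution, typically 1:2000 overnight at 4 °C.

To confirm, split a batch of Sox10-hybridized embryos between the old antibody and a new or borrowed one, and develop them side by side. For a same-day answer, spot a dilution series of DIG-labelled probe on two nylon strips, crosslink, and detect one with each antibody.

If both are weak, make fresh NTMT at pH 9.5 and try new NBT/BCIP, the next likeliest shared causes. If the spots are strong but embryos stay faint with good antibody, look at the proteinase K treatment and possible RNase contamination, using freshly fixed embryos.

While you wait, the old vial may do for abundant transcripts at 1:500 to 1:1000, with extra washes and longer development, although background may rise. Keep precious embryos in methanol at minus 20 °C until the replacement comes, and repeat any experiment since the freezing in which a missing or smaller domain mattered.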